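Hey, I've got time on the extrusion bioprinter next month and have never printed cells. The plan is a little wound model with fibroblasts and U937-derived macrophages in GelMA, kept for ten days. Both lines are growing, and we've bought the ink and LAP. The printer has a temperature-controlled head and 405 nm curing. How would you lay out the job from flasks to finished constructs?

I'd print fibroblasts and predifferentiated macrophages in one ink, as 8 mm discs, 1 mm thick, with a 2 mm central hole as the wound. Settle the settings cell-free, then run a small cell pilot.

- Three days ahead, give U937 100 nM PMA for 48 hours, then rest them for 24. Prepare double what you need, since harvesting with Accutase loses many.
- On print day, mix 2 million fibroblasts and 1 million macrophages per mL into 37 °C GelMA, at a final 6% with 0.25% LAP. Shield it from light.
- Load without bubbles and hold at about 22 °C for 20 minutes, rolling the cartridge initially to prevent settling.
- Print through a 22G tapered nozzle at 5 to 10 mm/s, using the lowest pressure that gives a continuous filament. Cool a degree if it drips, or warm if it's lumpy.
- Cure promptly, starting at 10 mW/cm² for 30 to 60 seconds, and add warm RPMI with 10% FBS. Feed every two days.

Image the wound regularly, and print extras for live/dead staining on days 1, 5 and 10, plus fibroblast-only controls. Fill the hole with collagen I so cells have something to migrate into. If printing proves temperamental, cast discs and wound them with a biopsy punch.

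If macrophages die in the pilot, try printing undifferentiated U937 and adding PMA afterward, though this exposes the fibroblasts too. THP-1 can survive PEG photocuring better as monocytes, but that may not carry over, so compare viability both ways.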